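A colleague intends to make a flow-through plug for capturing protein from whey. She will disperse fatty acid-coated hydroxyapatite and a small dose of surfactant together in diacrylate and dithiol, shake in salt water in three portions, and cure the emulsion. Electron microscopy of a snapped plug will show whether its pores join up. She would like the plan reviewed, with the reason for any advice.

I would change one step. Dilute the surfactant with an equal mass of the thiol and hold it until two water portions are in, then shake it in with the third. With these ingredients, that gives a stable emulsion and, at moderate particle loads, connected pores. On preliminary evidence, premixing as she proposes gives no stable emulsion, and adding surfactant after all the water leaves the pores sealed.

The reason is not established. Surfactant present from the outset may alter how the particles are wetted, and a delay may let them anchor at the droplet surfaces first. The sealed pores after late addition might reflect inadequate dose or mixing instead of timing. My advice rests on the outcome, and these explanations remain possibilities.

Outcomes also vary among laboratories, so she should make a small plug by each of the three orders, matching dose, dilution and shaking. She should watch for separation and inspect fracture faces for windows. Interconnection can be modest, so she should check flow too, and adopt the simplest order that gives a stable emulsion and a plug that passes liquid.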